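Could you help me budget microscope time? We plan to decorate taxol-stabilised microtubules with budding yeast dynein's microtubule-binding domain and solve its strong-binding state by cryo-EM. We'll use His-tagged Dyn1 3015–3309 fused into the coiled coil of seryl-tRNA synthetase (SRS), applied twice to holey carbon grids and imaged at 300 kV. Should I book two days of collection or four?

Before counting days, look at how the domain is held. You are splicing one coiled coil onto another and expecting a particular conformation at the far end. Such a splice fixes how the two helices line up, which is called their register. When a protein uses that alignment as a switch, the choice of cut also chooses its state.

Dynein's stalk is such a switch, and 3015–3309 happens to behave as the weak-binding 89:82 register. You risk sparse decoration. Adding more protein might fill the lattice, but you could then spend four days imaging a weak-binding construct and publish it as the strong state.

I would graft just the globular domain, Dyn1 3097–3220, directly onto SRS's own helices, without flexible linkers. This binds microtubules roughly ninefold more tightly. Express it at 16 °C and purify at pH 8.0, which lets you concentrate it further than pH 7.2 does. Its conformation is inferred from its affinity, so say that when interpreting the map.

If you need the native stalk in the structure, start four residues later, with 3019–3309, the 85:82 register. For full strong binding, add K3077C and A3250C, form the disulfide, and keep reducing agents out through to freezing.

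Either way, measure microtubule affinity first, with your present fusion as the weak comparison. Expect a Kd near 1 µM for the graft. Then screen a grid of the new protein, and let its decoration decide the booking.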